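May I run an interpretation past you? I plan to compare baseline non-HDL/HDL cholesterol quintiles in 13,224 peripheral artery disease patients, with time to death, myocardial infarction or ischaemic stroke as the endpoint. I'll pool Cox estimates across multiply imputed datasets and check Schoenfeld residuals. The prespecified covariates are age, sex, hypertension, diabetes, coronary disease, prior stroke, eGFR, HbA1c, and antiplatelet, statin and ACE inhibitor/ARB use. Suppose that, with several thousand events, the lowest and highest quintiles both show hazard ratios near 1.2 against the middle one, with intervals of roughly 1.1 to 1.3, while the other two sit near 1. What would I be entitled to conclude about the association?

I first ask whether this shape could be a product of the analysis. Quintiles impose no particular curve, and the middle one is a sensible reference. Both extreme estimates share that reference, so an unusually low event rate there could lift them together. But it would lift the second and fourth quintiles too, and those sit near 1. With several thousand events and intervals of about 1.1 to 1.3, that is a poor explanation.

Then I wonder what puts someone in the lowest quintile. Frailty, cancer, liver disease and intensive treatment of severe vascular disease can all produce a low ratio, and the covariates capture these only partly. As a rough calculation, an unmeasured condition that doubles hazard would give a ratio near 1.2 if it affected about 30% of that quintile against 10% of the middle one. That is plausible in peripheral artery disease, and smoking could similarly contribute at the high end. These influences limit a causal reading, but the association would still exist in these patients.

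The composite endpoint also matters, because the low end might reflect mainly nonvascular death and the high end mainly ischaemic events. Examining the components would help explain the pattern, although it would not undo the result for the endpoint as defined.

Provided the imputation and proportional hazards checks are satisfactory, I would conclude that the baseline ratio has a modest U-shaped association with death, myocardial infarction or ischaemic stroke after adjustment for the prespecified covariates. Both extremes carry about 20% greater hazard than the middle quintile, with little difference across the central three. A single linear term or a highest-versus-lowest comparison would largely hide this. I would not infer an optimal treatment target, or that lowering the ratio causes harm.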